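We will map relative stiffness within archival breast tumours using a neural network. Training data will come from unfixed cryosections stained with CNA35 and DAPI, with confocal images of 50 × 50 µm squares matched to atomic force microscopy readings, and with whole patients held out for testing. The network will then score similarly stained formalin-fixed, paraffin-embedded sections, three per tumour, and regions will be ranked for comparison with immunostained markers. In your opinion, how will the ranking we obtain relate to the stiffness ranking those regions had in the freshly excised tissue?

Let's ask what the network actually relies on. It sees collagen density, fibre shape and nuclear arrangement, and learns how those relate to stiffness in unfixed tissue. Formalin makes the block much stiffer, but we never indent the block. We only need those visible features to survive.

Could cross-linking rearrange them? To scramble our ranking, it would have to make dense, aligned stroma resemble loose stroma or cellular tumour. Formalin forms molecular bridges that largely hold fibres where they were, which is why such patterns remain recognisable in routine histology. Processing does shrink tissue, by roughly 10–20% in length and somewhat unevenly. That could swap regions of similar stiffness, but it is small beside the severalfold contrasts within a tumour.

Next, does the stain still report the same thing? CNA35 recognises triple-helical collagen, which largely survives fixation and embedding. Brightness can change with processing and section thickness, but a broadly shared shift matters little when we rank within a section. We should match the optical sampling, normalise intensities and keep harsh antigen retrieval for adjacent marker sections, since heat can unfold collagen.

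Finally, our training material has itself been frozen and cut, so it lacks living cell tension and fluid pressure. It does retain the collagen framework that drives much of the local contrast. We should therefore trust differences between stromal and cellular regions more than fine differences among cellular ones, and mask fat, which paraffin processing leaves as empty spaces.

Provided the network predicts well in the held-out patients, we should get a ranking that broadly agrees with the fresh tissue, with dense collagenous regions high and loose or cellular regions low. Close ranks will sometimes swap, and held-out accuracy is probably an upper estimate of the agreement. That is adequate for comparing predicted relative stiffness with our markers.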